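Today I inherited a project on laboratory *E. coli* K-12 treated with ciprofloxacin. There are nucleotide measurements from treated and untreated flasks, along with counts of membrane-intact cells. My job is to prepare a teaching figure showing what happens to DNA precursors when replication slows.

Ciprofloxacin slows replication without targeting ribonucleotide reductase, so I expect leftover dNTPs to build up, possibly the pyrimidines. Yet death can shrink raw amounts, and rising NTPs can shrink dNTP/NTP ratios. Either could make my figure falsely suggest starvation.

I will plot each dNTP over summed NTPs, relative to the control, only if NTPs per intact cell stay constant. Otherwise, I will plot amounts per intact cell. Findings vary among labs, so I must check all four dNTPs in our strain before writing the caption.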